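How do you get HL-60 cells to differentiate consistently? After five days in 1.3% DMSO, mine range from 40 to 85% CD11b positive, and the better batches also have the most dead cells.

The usual culprit is the state of the starting culture. Some death in your best batches is expected, because mature HL-60 cells undergo apoptosis.

1. Keep stocks below one million per mL, check for mycoplasma, and return to a frozen bank after about 15 passages.
2. Seed log-phase cells at 200,000 per mL into medium premixed with fresh DMSO, using one serum lot.
3. Renew the medium and DMSO on day three, since crowding adds to death.
4. Compare days four to six once, scoring CD11b on live cells only, then fix your harvest day. Over 70% positive and 85% viable is a reasonable target.

If it still varies, try adding 1 µM all-trans retinoic acid, but recheck your functional readout because it changes the phenotype.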